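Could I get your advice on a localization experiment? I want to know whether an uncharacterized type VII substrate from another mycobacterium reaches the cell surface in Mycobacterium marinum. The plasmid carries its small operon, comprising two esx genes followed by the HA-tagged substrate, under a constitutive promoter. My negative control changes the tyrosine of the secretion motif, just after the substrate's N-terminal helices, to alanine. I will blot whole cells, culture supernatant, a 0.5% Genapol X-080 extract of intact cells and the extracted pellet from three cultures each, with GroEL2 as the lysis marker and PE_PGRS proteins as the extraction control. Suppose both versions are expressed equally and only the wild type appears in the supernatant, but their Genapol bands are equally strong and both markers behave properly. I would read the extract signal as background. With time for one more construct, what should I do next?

With GroEL2 absent from the extracts, substantial lysis is unlikely, and the PE_PGRS signal shows that extraction worked in both strains. Equal expression also rules out a shortage of mutant protein as the reason for its empty supernatant. The tyrosine therefore matters for release into the medium.

Calling the Genapol band background requires something further, namely that the mutant never leaves the cytoplasm. Your supernatant cannot establish that, because protein that is exported but stays attached to the envelope never appears there. Type VII substrates commonly travel in helical complexes with partners, and your plasmid supplies two Esx proteins that may carry a secretion signal of their own. They could take the mutant as far as the surface even though its release fails. Both Genapol bands would then be real, and you would be discarding the very localization you set out to find.

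Background is still credible. An overexpressed protein that associates with membranes might enter a detergent extract while soluble GroEL2 stays behind. Separating these readings takes an independent way of blocking export. Another substitution in the same motif would inherit the same ambiguity, and an unrelated tagged cytoplasmic protein would say little about your substrate's stickiness. Removing the N-terminal helices might block export, but could change that stickiness too. Removing the partners leaves the substrate's sequence alone.

That deletion could destabilize the substrate, so you would need to judge the extract band relative to its whole-cell level. If the protein remains abundant but disappears from the extract, partner-dependent export to the surface becomes the best explanation. If the band persists, background gains ground, although host Esx proteins might be substituting. I cannot confidently predict which you will see for an uncharacterized substrate.

I would leave the extract signal unassigned for now and use your last construct to delete both esx genes from the tyrosine mutant plasmid, preserving the promoter and the substrate's ribosome binding site. Run it through the same fractionation beside your two existing strains.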